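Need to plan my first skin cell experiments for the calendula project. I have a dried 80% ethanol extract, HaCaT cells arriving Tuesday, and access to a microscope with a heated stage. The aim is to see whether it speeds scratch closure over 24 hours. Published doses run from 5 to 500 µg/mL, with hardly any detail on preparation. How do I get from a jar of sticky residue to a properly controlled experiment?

Start by making a 100 mg/mL stock in DMSO. Dry the residue to constant weight, weigh about 50 mg directly into a tube, add solvent, then vortex and sonicate. Spin out insoluble material, note it, and freeze dark aliquots at −20 °C. Dilute into warm medium and check for precipitate.

Give the cells about two weeks to recover in DMEM with 10% FBS, freezing backups and testing for mycoplasma. Then test 24-hour viability from 3 to 200 µg/mL in your scratch medium, with DMSO matched at 0.2%. Neutral red avoids the false MTT signal that plant extracts can give. Choose three tested doses retaining at least 90% viability, all below any dose that fails, since apparent recovery higher up may just reflect extract precipitating.

Seed about 200,000 cells per well in 24-well plates and grow to confluence. Scratch with a 200 µL tip, rinse twice and treat in 1% FBS. Run triplicates, with vehicle and 10 ng/mL EGF as the positive control. Practise first, aiming for about half closure in vehicle at 24 hours, and adjust serum if needed.

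Image marked positions at 0, 12 and 24 hours. Unless the stage also supplies CO₂ and humidity, keep plates in the incubator between images. Measure area closed in ImageJ, blinded, across three independent experiments. If closure improves, repeat after two hours of 5 to 10 µg/mL mitomycin C to separate migration from proliferation.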